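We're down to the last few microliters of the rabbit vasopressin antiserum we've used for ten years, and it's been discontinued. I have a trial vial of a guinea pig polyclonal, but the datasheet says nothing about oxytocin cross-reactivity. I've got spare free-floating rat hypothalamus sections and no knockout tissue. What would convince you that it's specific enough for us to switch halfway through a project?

I'd switch if the new antibody leaves oxytocin-only neurons unstained and gives the same measurements as the old one. You can establish both without knockouts.

1. Titrate the guinea pig antibody first, trying the suggested dilution and three or four threefold steps beyond it in your usual protocol. Use the most dilute that still shows fine fibers, since cross-reactivity rises with concentration.
2. Double-label with a well-characterized oxytocin marker, such as the mouse oxytocin-neurophysin monoclonal PS38. This is the decisive test. The supraoptic and paraventricular nuclei should show two largely separate populations. A few percent of cells normally express both, more after lactation or salt loading, but faint labeling of most oxytocin cells suggests cross-reactivity.
3. Check the anatomy in the same series. The dorsomedial suprachiasmatic nucleus should stain, while the oxytocin cells of the anterior commissural nucleus should stay blank.
4. Preabsorb the diluted antibody overnight at 4 °C with about 10 µM vasopressin or, separately, oxytocin. Vasopressin should abolish staining and oxytocin should leave it intact. Check the immunogen first, because the hormone won't block an antibody raised against neurophysin.
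5. Only then spend the rabbit antiserum. Stain adjacent sections from four to six animals spanning your groups and compare your actual readout, deciding beforehand how much disagreement is acceptable. Adjacent sections avoid competition for the same epitope.

Use highly cross-adsorbed secondaries and include single-primary and no-primary controls, so that secondary cross-reaction or bleed-through doesn't condemn a good antibody.

If oxytocin cells do stain, dilute further or routinely preabsorb with oxytocin, then repeat the double label. Failing that, try PS41, the vasopressin-neurophysin monoclonal. Fixed tissue from vasopressin-deficient Brattleboro rats is the nearest substitute for a knockout if a reviewer insists.

Cell counts often carry over between antibodies, but intensity and fiber density may not, so balance groups across the two and include antibody in the analysis. Ask the supplier now to reserve the trial vial's lot, since another bleed would need checking again.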